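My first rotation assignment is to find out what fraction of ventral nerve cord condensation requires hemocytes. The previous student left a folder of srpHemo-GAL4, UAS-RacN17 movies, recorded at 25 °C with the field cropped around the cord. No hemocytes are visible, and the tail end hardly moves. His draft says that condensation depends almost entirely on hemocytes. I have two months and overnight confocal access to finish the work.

The cropped field hides the main problem. RacN17 holds hemocytes in the head, where they continue to secrete collagen IV. This brings gut herniation, cord deformation and a more complete block than having no hemocytes. The draft counts that added harm as dependence, so I need embryos without the cells.

1. I will use a serpent allele that prevents hemocyte formation, with a GAL4-independent cord marker and a marked homolog to identify control siblings. Early hemocyte expression of UAS-hid is my fallback, though it would need separate validation.

2. I will stain parallel collections at stages 13–14 and later, counting hemocytes from head to tail. If possible, I will confirm that collagen IV is reduced on the cord and has not piled up anteriorly. If hid leaves survivors, I must increase expression or report partial depletion, which probably gives an underestimate.

3. I will widen the field and look for herniated guts and kinked or severed cords from the first frame onward. I will report their frequencies and analyze those embryos separately, because their lengths partly reflect injury.

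4. Starting at stage 15, I will record tail position and cord length every three minutes. I will compare genotypes at matched ages through about three hours of rapid tail-to-head shortening and nine hours of slower, symmetric shortening.

5. I will compute S = (initial length − final length)/initial length, then report 1 − S(depleted)/S(control). This includes every hemocyte function, corpse clearance among them.

The old movies cannot be rescaled, because the slim evidence gives only the direction of the bias. I can check that direction against my mutants, and the movies still bear on where matrix must be deposited. If time allows, I will test whether dominant-negative collagen IV eases the RacN17 defect, keeping UAS transgene numbers equal and expecting only partial relief.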